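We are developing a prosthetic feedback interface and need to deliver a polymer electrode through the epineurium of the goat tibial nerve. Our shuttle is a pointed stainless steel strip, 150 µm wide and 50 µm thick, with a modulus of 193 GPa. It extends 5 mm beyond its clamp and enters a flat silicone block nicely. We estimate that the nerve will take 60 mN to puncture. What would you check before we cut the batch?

The deciding check is whether the strip stays straight when its point is free to move sideways. Your block holds the point in place, whereas a nerve can deflect it or roll beneath it, however well you sharpen it.

Compute P = π²EI/(KL)², using modulus E, exposed length L and I = width × thickness³/12. The conventional pinned-tip value, K = 0.7, gives about 240 mN. Your baseline should be the fixed-free value, K = 2, which gives 30 mN. An apparent fourfold reserve is thus only half of what you need.

To reach 60 mN, either shorten the exposed strip to 3.5 mm or thicken it to about 64 µm. Confirm the puncture force for your chosen section with pieces too short to buckle, since flimsy ones register only easy entries. Recalculate, then add margin for variability and cutting tolerance.

This behavior is expected in peripheral nerves but is inferred from ganglia. Record force and video on fresh nerve at realistic angles. Puncture shows a sudden force drop, while buckling shows bowing without it.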